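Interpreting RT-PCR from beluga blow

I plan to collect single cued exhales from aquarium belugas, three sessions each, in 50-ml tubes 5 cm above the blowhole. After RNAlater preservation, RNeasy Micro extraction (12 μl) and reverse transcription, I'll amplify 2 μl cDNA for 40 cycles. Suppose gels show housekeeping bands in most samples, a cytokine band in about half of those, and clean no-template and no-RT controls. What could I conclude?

Your clean controls argue against reagent contamination and genomic DNA, so the cytokine bands probably come from RNA. Sequencing a product would confirm that it is the intended beluga transcript.

The harder question is whether a housekeeping band makes a missing cytokine band meaningful. That assumes poor sampling would affect both results alike. Both transcripts may fall by the same factor, but housekeeping RNA is often roughly a hundred to a thousand times more abundant, so the cytokine disappears first. Single exhales carry few cells, in numbers that vary with force, mucus and capture, and recovery from dense RNAlater adds more variation. After 40 cycles, housekeeping bands can look alike despite very different inputs.

This effect could produce your entire pattern. If the whole eluate goes into a 20 μl reverse transcription, each PCR samples a tenth of it. An average of about 0.7 amplifiable cytokine copies per reaction gives bands half the time by chance alone, even from identical samples, while hundreds of housekeeping copies amplify reliably. The two signals may also come from different cells: shed epithelium supplies housekeeping RNA, whereas the cytokine may depend on catching a few leukocytes.

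You could conclude that host RNA is recoverable from most single exhales and that this cytokine transcript is sometimes detectable. You could not conclude that the other samples lacked it, or that the whales or sessions differed in immune activity. Sampling near the detection limit is the likeliest reading. To check, run several PCRs from each cDNA, since bands that come and go within one sample indicate dropout. For biological comparisons, pool exhales and use qPCR or digital PCR with a measured detection limit, interpreting negatives only where host RNA input was high enough to reveal the cytokine.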